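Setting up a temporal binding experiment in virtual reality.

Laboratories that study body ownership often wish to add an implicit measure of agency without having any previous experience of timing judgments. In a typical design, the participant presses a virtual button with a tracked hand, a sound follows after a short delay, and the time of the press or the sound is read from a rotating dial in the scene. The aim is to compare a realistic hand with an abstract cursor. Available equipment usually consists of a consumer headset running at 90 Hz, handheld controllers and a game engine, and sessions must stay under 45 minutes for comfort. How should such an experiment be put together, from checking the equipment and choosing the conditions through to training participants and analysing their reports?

I would build a standard Libet clock task, compare hand and cursor within participants, and first confirm in a small pilot that it produces ordinary binding.

- Use the controller trigger to drive the virtual press, ideally one with a distinct click, since a midair press has no clear moment of contact. Keep the movement and button animation identical for hand and cursor.

- Record the physical click and headphone output on one audio recorder for 100 presses. Engines often add tens of milliseconds, so adjust until the measured delay is 250 ms. Use wired audio, and check display lag with a photodiode in both scenes.

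- Fix the dial in the scene just behind the button, keeping the hand visible. Rotate it once per 2560 ms from a random start, driven by elapsed time. The 11 ms frames are adequate.

- For each appearance, run four blocks: judge the press alone, the tone alone, the press followed by a tone, and the tone following a press. Eight blocks of 20 trials take about 27 minutes at ten seconds each, leaving time for setup and a break. Counterbalance the order.

- Give about five practice trials per judgment type, asking for spontaneous presses without aiming at a dial position. Name the target event at every response. Allow a minute of movement with each appearance, and collect ownership and agency ratings afterwards to check the manipulation.

- Calculate reported minus actual time, wrapping errors around the dial, and subtract the matching baseline. Expect presses to shift later by roughly 10 to 30 ms and tones earlier by 50 to 100 ms. Compare appearances separately for each shift, with exclusion rules fixed beforehand.

- Occasionally reporting the wrong event mimics binding, shifting each mean by roughly the error rate times the delay. Keep reports near the other event, and fit each person's trials as a mixture of their two baseline distributions, placed at the event times. Compare this with no-shift and causal-inference models by AIC, simulating first to check that 20 trials can separate them. Report results with and without people best fitted by the mixture.

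Plan on about 50 participants, giving roughly 80% power for a standardised paired effect of 0.4. If the dial is hard to read or draws attention from the hand, switch to estimates of 100, 400 and 700 ms intervals. That is quicker, but cannot separate action and tone shifts.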